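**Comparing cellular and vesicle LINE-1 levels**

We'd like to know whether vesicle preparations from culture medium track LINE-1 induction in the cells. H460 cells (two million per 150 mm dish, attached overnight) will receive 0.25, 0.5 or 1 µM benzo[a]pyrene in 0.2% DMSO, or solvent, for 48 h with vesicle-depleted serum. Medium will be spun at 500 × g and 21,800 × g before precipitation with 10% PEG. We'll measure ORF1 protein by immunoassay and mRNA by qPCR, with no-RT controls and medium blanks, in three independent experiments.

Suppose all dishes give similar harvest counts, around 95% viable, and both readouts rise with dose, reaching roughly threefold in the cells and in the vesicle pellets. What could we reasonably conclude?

My first thought is about what PEG actually collects. The method comes from concentrating viruses and proteins, and it relies on large particles losing solubility, with no requirement for a membrane. ORF1 protein binds RNA and forms large ribonucleoprotein complexes, so some could survive the 21,800 × g spin and precipitate alongside vesicles. That fraction could be substantial, and it would matter for a claim about packaging. The question here, though, is whether the preparation tracks the cells, and a mixed pellet can do that.

Next I wonder whether benzo[a]pyrene simply makes cells leak. A few dead cells can contribute a lot relative to the small amount normally secreted, so I can't exclude some contribution. But similar counts and about 95% viability at every dose give no sign of the increased death needed to triple the signal, and the spins remove cells and most apoptotic bodies. The matching rise inside the cells is the simpler explanation.

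I also notice that ordinary RT-qPCR assumes a distinctive transcript with little DNA background, whereas LINE-1 has a huge number of genomic copies, no intron to span, and fragments embedded in other transcripts. The no-RT controls address DNA, provided they come up well after the samples, and the medium blanks address serum carryover. Embedded fragments may contribute to the RNA signal, but they would not readily explain a parallel rise in ORF1 protein.

I would conclude that benzo[a]pyrene raises LINE-1 ORF1 protein and RNA dose-dependently in H460 cells, and that the PEG-precipitated vesicle preparations track this induction, reaching about threefold at 48 hours. That does not establish selective packaging, more cargo per vesicle or retrotransposition. To say the material is inside vesicles, I would add protease and RNase protection with and without detergent, but the tracking conclusion stands without that.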